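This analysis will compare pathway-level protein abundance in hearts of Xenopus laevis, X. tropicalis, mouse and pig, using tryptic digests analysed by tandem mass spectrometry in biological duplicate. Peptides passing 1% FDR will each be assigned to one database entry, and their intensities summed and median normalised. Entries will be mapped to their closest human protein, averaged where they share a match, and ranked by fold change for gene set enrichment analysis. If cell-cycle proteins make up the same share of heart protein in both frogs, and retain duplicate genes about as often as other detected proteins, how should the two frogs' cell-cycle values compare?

Let's follow one cell-cycle protein from the heart to the ranked list. In X. tropicalis it comes from one gene, and its peptides collect under one entry for a total of, say, 100. In allotetraploid X. laevis the same amount may come from two homeologs. Once trypsin cuts them, their shared peptides are indistinguishable, but each is assigned only once, so nothing is counted twice. We might get entries of 70 and 30, which average to 50 when mapped to human. If only one entry is reported, it keeps nearly the full 100.

So duplication can lower an individual value by about twofold before normalisation. Does that single out the cell cycle? Our protein's neighbours undergo the same splitting just as often, so the X. laevis median falls too, and dividing by it restores most of the average loss. Split proteins end up somewhat low and unsplit ones somewhat high. The cancellation is imperfect, because the median is taken before entries are merged, but the remainder is a shared offset that leaves the fold-change order unchanged. To create enrichment, cell-cycle proteins would need a substantially different frequency of splitting from the background, and we have stipulated similar duplicate retention.

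We might still wonder whether our protein, if scarce, has its second copy detected less often and so escapes halving. That could lift it relative to abundant proteins. However, the median protein is also fairly faint and often escapes in the same way, so we would expect a modest difference across the set, well short of the twofold extreme.

The two frogs' cell-cycle values should therefore be about equal, with a pathway log2 fold change near zero and no expected enrichment in X. laevis. Individual proteins will scatter in both directions, which summing homeologs before normalisation would reduce.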